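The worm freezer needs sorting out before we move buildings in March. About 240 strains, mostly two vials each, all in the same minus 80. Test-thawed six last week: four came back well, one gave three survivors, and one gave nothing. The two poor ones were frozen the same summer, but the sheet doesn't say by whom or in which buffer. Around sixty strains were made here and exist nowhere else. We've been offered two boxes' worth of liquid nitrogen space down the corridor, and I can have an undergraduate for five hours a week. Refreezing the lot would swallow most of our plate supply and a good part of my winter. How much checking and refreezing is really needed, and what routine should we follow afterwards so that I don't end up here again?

I don't need to refreeze the lot. I'll test the sixty homemade strains, starting with any from the bad summer, then that summer's other stocks we still use. Anything available from the CGC can be reordered. Ten strains a week should suit the undergraduate, making this roughly two months' work.

Each thaw could use half my stock, so every unique strain gets refrozen from its survivors, starting with those three worms if they're ours. I'll check genotypes, then freeze freshly starved plates rich in L1s in 15% final glycerol, five vials each, cooled slowly in a foam box. One vial gets tested a week later, and the plates stay until it yields fertile worms. For the dead strain, I'll thaw the whole second vial and, failing that, ask anyone we sent it to.

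Two nitrogen boxes will hold two vials of every unique strain, and those go in before the move. I need to confirm that the space stays available after March, and arrange dry ice and an already cold freezer for the rest.

Afterwards, no strain counts as frozen until its test thaw passes and the sheet shows date, person, buffer and location. Whoever takes the second-to-last vial refreezes. Soft agar freezing medium will stretch the working stocks, since I can scoop out a little without thawing the tube.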